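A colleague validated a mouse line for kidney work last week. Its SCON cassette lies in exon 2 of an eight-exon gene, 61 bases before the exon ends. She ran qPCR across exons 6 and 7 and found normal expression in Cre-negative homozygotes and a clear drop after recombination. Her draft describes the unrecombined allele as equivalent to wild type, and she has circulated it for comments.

That claim needs another measurement. The inserted donor may splice onto exon 3, deleting those 61 bases from some messages without Cre and virtually all with it. Her primers would still amplify them. She should assay the junction of that segment with exon 3, calculate 100 × 2^(−ΔΔCt) against wild type, and compare it with the distant result. A shortfall supports skipping. Her site is sensible because losing 61 bases shifts the frame, though she should confirm an early stop. Insertions vary and skipping's prevalence is unknown, so only testing will settle it.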